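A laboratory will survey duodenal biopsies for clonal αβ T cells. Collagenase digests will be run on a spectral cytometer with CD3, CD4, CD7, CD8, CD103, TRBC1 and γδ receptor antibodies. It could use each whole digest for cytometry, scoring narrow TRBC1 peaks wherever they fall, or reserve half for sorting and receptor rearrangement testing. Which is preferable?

The first option asks a single signal to distinguish two kinds of cell, even at intermediate strength. A middling reading may come from either kind, and its narrowness does not prove common ancestry.

Here the kinds are TRBC1 and TRBC2 cells. In conventional diagnostic cytometry, staining only the former commonly creates dim subsets without any malignancy. The cause is unknown, so the same artefact should be suspected in gut digests on a spectral instrument. It would make ordinary resident cells seem clonal.

Reserve half the digest, because a TRBC1-dim peak is insufficient evidence of a clone. Exclude γδ cells, sort the suspect population by its other markers, and report it as indeterminate until the molecular result arrives. If cells are too scarce to divide, add TRBC2 to the original tube, acquire at least 200 gated events, and require over 85% of one isoform, verifying that limit on control digests.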